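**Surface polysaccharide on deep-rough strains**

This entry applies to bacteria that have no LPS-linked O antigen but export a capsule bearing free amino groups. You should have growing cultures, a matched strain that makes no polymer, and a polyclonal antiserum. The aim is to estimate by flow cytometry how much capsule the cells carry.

People usually stain live cells to protect epitopes from aldehydes, but loose capsule may wash away, leaving low, unstable readings.

1. Collect cells with one gentle spin and no washes, to limit shedding.
2. Mix overnight in 0.5% formalin in PBS at room temperature. The amino groups probably become cross-linked, securing the capsule, while polyclonal recognition can persist.
3. Only then wash and stain, since later fixation cannot recover the signal.
4. Initially, run both strains live as well, because evidence is limited to one polymer. Adopt fixation if it improves signal and consistency with clean controls.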